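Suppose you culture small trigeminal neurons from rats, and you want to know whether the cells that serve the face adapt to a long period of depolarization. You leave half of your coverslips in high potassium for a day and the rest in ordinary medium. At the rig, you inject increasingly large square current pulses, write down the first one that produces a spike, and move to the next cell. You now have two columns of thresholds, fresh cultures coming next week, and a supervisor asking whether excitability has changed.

If those columns look alike and you answer no, you may be calling neurons normal when they can barely respond to a slow input. The likely reason is that a square pulse arrives before sodium channels can inactivate, so even a cell with reduced sodium current manages one spike. A gradual ramp gives inactivation time to act. That sounds like a reason to avoid ramps, but it is probably why they expose the change.

So next week, give every cell both shapes. Record within an hour of washout, measure resting potential and input resistance, and hold at −60 mV. Apply one-second ramps, adding 10 pA to the peak each sweep until firing is reliable or you reach 1 nA. Keep the duration fixed, because slope matters. Find step rheobase, the smallest current that evokes a spike, with one-second pulses in 10 pA increments. Then keep going, and count spikes at one, two, three and four times that current. The groups may separate only at the top.

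Your main outcomes are ramp rheobase and the fraction of cells firing to ramps. What about a cell that never does? If it still spikes to a step, that failure is a result. Keep it as censored at 1 nA, since discarding it understates the effect. Compare the fractions with Fisher's exact test, and compare ramp rheobase first with censored cells included, then among responders alone.

From the steps, classify cells as single, repetitive or delayed spikers, where delayed means a latency of at least 100 ms at rheobase. Measure the first spike's half-width and fall time too. Finally, test reversal after 24 hours in normal medium against controls of the same culture age.

These settings come from mouse neurons, so begin with a pilot to check that most of your rat controls fire below the ceiling.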